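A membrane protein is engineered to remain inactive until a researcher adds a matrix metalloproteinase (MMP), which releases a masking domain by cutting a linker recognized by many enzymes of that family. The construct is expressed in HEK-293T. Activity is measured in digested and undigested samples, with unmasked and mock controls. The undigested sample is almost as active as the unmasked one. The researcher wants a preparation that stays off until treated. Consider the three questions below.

**1. Most people would first add an MMP inhibitor. How far will that get them?**

It will probably give partial masking. HEK-293T is often assumed to be poor in proteases, yet it expresses MMP-2, -11, -15, -16 and -17, enough to activate such a construct almost entirely. Raising the marimastat dose reduces background, but some remains, and there is no basis for assuming GM6001 does better. When time is short, titrate marimastat beginning at transfection, use the lowest nontoxic concentration that reaches the plateau, and rinse it out immediately before a quick digestion.

**2. How should the researcher find the cause and remove it?**

Compare the construct with one whose linker has the same length but is cut by 3C, a protease absent from these cells. If both are active untreated, improve the mask. If the 3C version stays off, host cleavage is likely, and complete masking calls for deleting all five MMP genes.

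Obtain such a line, or deliver Cas9 and three guides per gene by electroporation, sort individual cells, and sequence each locus in each candidate. This takes weeks at least. Verify that unmasked protein yield equals the parental yield. Then transfect at roughly 70% confluence, replace the medium with Opti-MEM after 24 hours, and harvest 24 hours later. Any cells used in the readout should carry the deletions too.

**3. What would show that the remedy worked?**

Using expression-normalized signals, leak equals (undigested − mock)/(unmasked − mock). It should fall to the 3C value, while digestion should give approximately unmasked activity. With a tagged mask, a western blot should show the lower, tag-free band only after digestion. Run these checks on every new construct, since the supporting data are sparse, results elsewhere are inconsistent, and the responsible MMP has not been identified.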